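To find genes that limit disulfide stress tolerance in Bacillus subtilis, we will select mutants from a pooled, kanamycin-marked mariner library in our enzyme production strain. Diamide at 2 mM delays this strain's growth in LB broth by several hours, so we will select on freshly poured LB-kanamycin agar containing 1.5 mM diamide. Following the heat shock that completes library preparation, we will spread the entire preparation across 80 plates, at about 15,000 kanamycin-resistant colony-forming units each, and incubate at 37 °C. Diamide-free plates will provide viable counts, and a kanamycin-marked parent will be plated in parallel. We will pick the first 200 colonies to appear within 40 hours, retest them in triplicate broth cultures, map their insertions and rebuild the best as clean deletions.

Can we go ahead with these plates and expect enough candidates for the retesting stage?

The choice of 1.5 mM rests on a growth delay in broth, and that delay may say little about survival on agar. Diamide is consumed as it oxidizes thiols. A broth culture containing millions of cells per millilitre keeps regenerating those thiols, so it can collectively use up the reagent and resume growth. Recovery after several hours may therefore mark the removal of diamide, without showing that any cell can grow in its presence.

On a plate, 15,000 scattered colony-forming units face nearly 40 micromoles of diamide, assuming 25 mL of agar. Each can reduce very little, and diffusion replaces what it removes. The slightly lower concentration could thus impose a far longer and harsher exposure. Stronger selection enriches tolerant mutants only until it also stops them growing, and a single insertion will often confer just a modest advantage. Cells fresh from heat shock add uncertainty, since they could be either injured or temporarily protected.

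The opposite outcome, in which diamide decays and nearly everything grows, is possible, although fresh plates make it less likely. Kanamycin should not bias the comparison, because the parent is also marked. Library size is ample, with about 1.2 million colony-forming units for roughly 4,200 genes, provided the insertions are reasonably diverse. Retesting and clean deletions should remove false positives. None of this helps if the plates are empty, and the parallel controls would reveal that only after the entire preparation had been spent.

I would not go ahead as written. I see a substantial risk of obtaining few or no useful colonies, although the broth result cannot tell us exactly where the limit on agar lies. Freeze the library in aliquots, then plate a small portion and the marked parent on a series such as 0, 0.1, 0.2, 0.4, 0.8 and 1.5 mM diamide. Match the intended cell density, plate age and handling, including the thaw. Run the full selection at the lowest concentration that holds back the parent for 40 hours while still allowing some library colonies through.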